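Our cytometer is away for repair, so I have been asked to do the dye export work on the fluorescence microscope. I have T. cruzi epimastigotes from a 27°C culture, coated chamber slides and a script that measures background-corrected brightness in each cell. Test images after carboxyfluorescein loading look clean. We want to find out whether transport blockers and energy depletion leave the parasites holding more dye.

Normally I would keep live cells at their culture temperature for imaging, but here that could make a working pump look absent. Untreated epimastigotes probably clear dye slowly at 27°C and so resemble inhibited ones. A camera faces the same overlap as a cytometer.

I will therefore incubate one set at 37°C for detection and another at 27°C for insect conditions. Both get 5 µM carboxyfluorescein diacetate for 30 minutes, a wash, and 30 minutes in prewarmed dye-free medium. Probenecid near 7.5 mM, indomethacin near 600 µM or MK-571 at 200 µM stays in the RPMI during both stages. Energy depletion needs an hour's pretreatment with 40 mM azide, with those cells and their controls kept in glucose-free PBS.

I will image chilled samples before and after efflux at fixed exposure, count the percentage above each matched control's 95th percentile, and subtract the control's share. I expect clearer separation when warm, but I have not verified that for our strain or optics. The paired sets will tell me, provided every treatment leaves cells viable at 37°C.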